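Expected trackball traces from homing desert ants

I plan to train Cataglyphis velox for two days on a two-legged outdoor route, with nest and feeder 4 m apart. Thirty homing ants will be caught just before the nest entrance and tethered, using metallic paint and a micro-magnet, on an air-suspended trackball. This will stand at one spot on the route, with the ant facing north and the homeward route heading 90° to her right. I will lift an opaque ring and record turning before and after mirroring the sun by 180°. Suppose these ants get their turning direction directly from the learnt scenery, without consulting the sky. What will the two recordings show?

I start with what a trackball needs from its animal. It suits walking insects that can move a light ball and keep navigating while tethered, and desert ants do both. Reading a sustained turn also relies on the body staying fixed in yaw, since an ant free to swivel would simply face home and walk straight. I take the magnetic mount to hold her facing north, as described. The sun-mirror method, in turn, relies on an animal steering by its celestial compass, which is the very property these ants are supposed not to be using here. Catching them at the nest also leaves their path integrators near zero, so little home vector remains to compete with the scenery.

Could this one spot and orientation produce an innate turn that merely looks like route following? A conspicuous bush or a slightly crooked mount might pull an ant sideways. To change the prediction, though, that pull would have to rival the response of a trained forager seeing familiar surroundings 90° off course. Individual handedness and mounting errors should largely cancel across thirty ants, and a shared attraction is unlikely to override route memory. Facing some ants south, where they should turn left, would help demonstrate that the turn is learnt, but I see no reason to expect a different result in the planned orientation.

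I also wonder whether the mirror and sun shade would alter the scenery. They would have to hide or replace a substantial part of the panorama, and modest boards kept clear of the skyline should leave this wide-field, low-resolution view recognizable.

So I expect both recordings to show net turning to the right, towards the eastward homeward heading, with similar strength and the usual oscillations superimposed. Because the tether prevents her from completing the turn, the scenery keeps giving the same instruction. Mirroring the sun should not reverse it.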